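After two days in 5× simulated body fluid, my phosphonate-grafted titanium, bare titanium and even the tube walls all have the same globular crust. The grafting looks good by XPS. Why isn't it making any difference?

Most likely the solution is precipitating by itself and coating everything, as the crust on the tube walls suggests. At 5×, SBF is so supersaturated that a small pH rise from CO2 loss triggers precipitation, masking any advantage from your graft. Two days is also long enough for a head start to disappear.

1. Drop to 1× SBF, or 1.5× if that proves too slow. Prepare it fresh, add the calcium slowly, set pH 7.4 at 37 °C and filter at 0.22 µm.
2. Use new, tightly capped polypropylene tubes, with samples vertical or face down so that particles cannot settle on them. Replace the solution every two days.
3. Compare coverage by SEM at 1, 3, 7 and 14 days, since the effect may only be earlier nucleation.

The quickest check is to incubate your 5× solution without titanium. Cloudiness or wall deposits confirm spontaneous precipitation. Run that blank with the weaker solution too, where it should stay clear.

If the surfaces still match, repeat XPS after soaking a grafted sample in calcium- and phosphate-free buffer to see whether the layer survives. Also consider which groups face outward, because phosphonates bound to the oxide are largely unavailable to nucleate mineral. If nothing grows on either surface, include alkali- and heat-treated titanium as a positive control.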